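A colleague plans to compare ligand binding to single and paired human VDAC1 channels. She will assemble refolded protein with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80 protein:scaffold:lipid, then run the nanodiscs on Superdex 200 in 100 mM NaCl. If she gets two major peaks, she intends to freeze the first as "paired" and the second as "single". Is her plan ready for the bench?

Most people would label the tubes that way, expecting more protein to elute sooner, but here it swaps the samples. In this preparation, one-copy discs elute first and two-copy discs follow. The two-copy discs even emerge at about the same volume as mostly one-copy discs made with the smaller cMSP1D1ΔH5 scaffold, so position does not measure copy number.

She should keep the peaks apart and count barrels in each by single-particle cryo-EM, where maps at about 7 Å suffice. The later peak is the one to pool for her paired channels.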